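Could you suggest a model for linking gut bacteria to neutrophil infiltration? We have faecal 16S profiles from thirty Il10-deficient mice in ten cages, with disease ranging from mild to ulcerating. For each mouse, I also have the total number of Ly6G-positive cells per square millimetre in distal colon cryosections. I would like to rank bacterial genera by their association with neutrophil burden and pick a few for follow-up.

Rebuild the neutrophil measurement before fitting anything. Mouse distal colonocytes make Ly6G even in health, and they may account for much of your total. Because they can expand with inflammation and vanish with ulceration, your top genus could simply be one that accompanies intact epithelium. No constant correction will remove that bias.

Cut spare sections at a matched distance from the anus and label neutrophil elastase, EpCAM and DNA. Try this first on healthy proximal, healthy distal and diseased tissue, expecting almost no neutrophils in either healthy segment. Assign epithelial cells first, then accept only EpCAM-negative, elastase-positive cells, verifying lobed or ring-shaped nuclei in a sample. Tally neutrophils in epithelium and crypt abscesses manually. Should restaining be impossible, recount your images within lamina propria and submucosa alone.

Then model each mouse's count with negative binomial regression, using log muscularis mucosae length as the offset, since swelling distorts area. Enter each genus as a centred log-ratio abundance, include cage as a random effect and control the false discovery rate across genera.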